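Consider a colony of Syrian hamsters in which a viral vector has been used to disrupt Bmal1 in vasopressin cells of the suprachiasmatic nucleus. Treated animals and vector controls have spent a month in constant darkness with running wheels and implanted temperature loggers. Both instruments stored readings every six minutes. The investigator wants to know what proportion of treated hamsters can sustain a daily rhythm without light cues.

A proportion rhythmic has meaning only when its readout and scoring window are stated. Mice lacking Bmal1 in these cells illustrate why. Their general movement usually stays weakly rhythmic in ordinary cages, whereas their wheel running tends to begin split and long in period, then become arrhythmic about 10–20 days into darkness. A whole-record periodogram can conceal this, because the early cycles alone may yield a significant peak.

Score the hamsters as follows.

1. Compute separate chi-square periodograms for each animal's first and last weeks.
2. Confirm that controls are detectably rhythmic within a week and that treated animals still run enough to assess.
3. Date any loss from the actograms.
4. Repeat for temperature, and tabulate the proportion rhythmic by readout and week.

A temperature rhythm that outlasts the running rhythm suggests a defect in that behavioral output. If both disappear, a group housed without wheels is needed to separate wheel access from prolonged darkness.

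Laboratories disagree even about mice, so use this table to check whether the pattern extends to hamsters.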